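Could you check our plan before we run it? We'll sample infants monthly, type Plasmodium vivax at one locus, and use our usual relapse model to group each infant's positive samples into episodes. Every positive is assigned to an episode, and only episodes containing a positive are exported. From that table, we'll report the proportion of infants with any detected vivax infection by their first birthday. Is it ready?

You are asking software to draw boundaries that the observations don't fix, which can let its preferences shape the result. Because a relapse may match the earlier infection at one locus, these models tend to turn a long vivax infection into several brief ones. Durations and times to relapse then come out short, and that may well happen in your table.

To affect a conclusion, though, it must change the quantity reported. An infant with one long episode counts once, as does an infant with three short ones, and an infant with no positives has no exported episode. Your proportion is identical however the positives are grouped, so run the plan as written.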